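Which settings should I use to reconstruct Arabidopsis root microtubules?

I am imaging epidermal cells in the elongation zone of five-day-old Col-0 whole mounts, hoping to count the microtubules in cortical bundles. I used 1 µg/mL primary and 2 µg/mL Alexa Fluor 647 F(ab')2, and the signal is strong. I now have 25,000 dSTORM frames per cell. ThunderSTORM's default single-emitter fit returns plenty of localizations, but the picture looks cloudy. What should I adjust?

Adjust the staining, starting with fiftyfold less secondary. Light that gets through a root's wall also excites dye beyond your focal plane, while densely labeled bundles always have several molecules shining together. Stricter thresholds or extra frames won't separate those merged flashes.

Prepare new roots with mild wall digestion and 20 minutes in 1 mg/mL sodium borohydride. Keep your primary as it is, and incubate with 0.04 µg/mL secondary for three hours at 37°C before washing and postfixing. This hasn't worked equally well for everyone, so test 0.02, 0.1 and 0.4 µg/mL alongside it.

Image just under the critical angle and correct drift with beads. For each sample, work out σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²), where s is the PSF standard deviation, a the pixel size, N the photons per blink, and b the background noise in photons per pixel. Don't drop the second term, which can dominate in roots.

You want the lowest σ at which filaments stay connected. Before counting, check that lone microtubules are about 50-60 nm across. Neighbors much closer than 70 nm may still merge.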